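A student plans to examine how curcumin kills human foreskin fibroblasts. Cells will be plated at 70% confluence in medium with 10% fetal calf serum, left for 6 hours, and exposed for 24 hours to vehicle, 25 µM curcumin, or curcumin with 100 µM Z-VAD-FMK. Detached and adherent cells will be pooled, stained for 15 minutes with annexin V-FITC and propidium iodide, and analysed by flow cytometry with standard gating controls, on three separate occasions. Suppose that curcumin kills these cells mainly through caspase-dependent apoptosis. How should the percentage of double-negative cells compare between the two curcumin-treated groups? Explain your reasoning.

The percentage of double-negative cells should be clearly higher with curcumin plus Z-VAD-FMK than with curcumin alone, moving towards the vehicle value.

Double-negative cells have neither exposed phosphatidylserine, which binds annexin V, nor a leaky membrane, which admits propidium iodide. During apoptosis, caspases cause phosphatidylserine exposure by activating a scramblase and inactivating flippases, and the membrane fails later. Z-VAD-FMK inhibits these caspases, so many cells that would have stained remain unstained at 24 hours. Pooling detached and adherent cells ensures that the dying cells are counted in both groups.

Could 100 µM inhibitor kill enough cells to hide this protection? It would have to kill about as many as it saves. Z-VAD-FMK can promote necroptosis in susceptible cells, such as mouse L929, but human foreskin fibroblasts generally tolerate this dose for a day, so the prediction holds.

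Rescue need not be complete, because some death may be caspase-independent. If killing is mainly caspase-dependent, however, the inhibitor should restore much of the double-negative population lost to curcumin.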